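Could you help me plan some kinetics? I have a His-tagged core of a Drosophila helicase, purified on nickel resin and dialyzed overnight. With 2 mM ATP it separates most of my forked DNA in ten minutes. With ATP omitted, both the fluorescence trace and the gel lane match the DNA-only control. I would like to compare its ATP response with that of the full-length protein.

Go ahead with an ordinary titration. Nucleotide retained through purification becomes a concern when a construct works without added ATP. Your core does nothing until ATP is supplied, so there is no such activity to explain and no reason for extra dialysis.

Hold protein and DNA concentrations equal for both constructs. Vary ATP from roughly 0.02 to 5 mM, keeping free magnesium constant and including a zero. Measure initial rates in replicate, extend the range if they have not leveled off, and fit each curve for its maximum rate and half-saturating concentration.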